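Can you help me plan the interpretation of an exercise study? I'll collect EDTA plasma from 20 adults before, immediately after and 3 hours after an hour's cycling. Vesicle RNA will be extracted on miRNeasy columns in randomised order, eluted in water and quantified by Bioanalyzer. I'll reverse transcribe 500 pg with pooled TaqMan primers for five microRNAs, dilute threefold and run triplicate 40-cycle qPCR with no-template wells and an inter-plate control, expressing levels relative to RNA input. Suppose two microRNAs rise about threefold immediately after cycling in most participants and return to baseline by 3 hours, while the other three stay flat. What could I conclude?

If this result were wrong despite clean no-template wells and a steady inter-plate control, the fault would probably lie before the PCR. The first candidate is the RNA measurement, since Bioanalyzer estimates are imprecise at plasma vesicle concentrations. Underestimating post-exercise RNA threefold would put three times too much into reverse transcription. However, all five microRNAs share that input and the same pooled reaction, so all five would rise together. Three flat targets, provided they amplify comfortably above the detection limit, argue strongly against this. They also argue against general differences in recovery, inhibition or haemoconcentration, while randomised extraction makes a batch effect unlikely.

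A misleading result would therefore need something selective for two targets and tied to the immediate post-exercise draw. Haemolysis, residual platelets or co-isolated protein and lipoprotein carriers could do that without disturbing the PCR controls. Such material would have to add about twice the baseline amount of both microRNAs in most participants while barely affecting the other three. That deserves attention if the pair are red-cell species such as miR-451a and miR-16, or platelet-rich species such as miR-223, in which case free haemoglobin and platelet markers would help resolve it. Nothing given points to that explanation, however, so it limits claims about the carrier more than it undermines the pattern.

The supported conclusion is that cycling is followed by a selective, transient, roughly threefold enrichment of two microRNAs in the RNA of the plasma vesicle preparation, resolving by three hours. Because input is fixed at 500 pg, this describes RNA composition rather than copies per millilitre of plasma, and the three flat microRNAs could still have risen in step with total vesicle RNA. The result does not by itself establish the tissue of origin, active sorting into vesicles or any signalling function.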